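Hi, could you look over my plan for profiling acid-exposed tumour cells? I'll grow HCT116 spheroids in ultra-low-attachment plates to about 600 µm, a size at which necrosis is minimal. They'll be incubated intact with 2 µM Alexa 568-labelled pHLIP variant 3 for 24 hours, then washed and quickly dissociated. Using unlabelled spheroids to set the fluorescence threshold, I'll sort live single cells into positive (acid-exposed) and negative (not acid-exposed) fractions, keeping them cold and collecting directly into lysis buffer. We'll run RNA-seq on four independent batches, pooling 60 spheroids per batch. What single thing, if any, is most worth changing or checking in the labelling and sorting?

I need fluorescence at the sorter to reflect the pH a cell experienced in the spheroid. The peptide first meets the outer cells, which sit in near-neutral medium, and then diffuses towards the acidic interior. Limited penetration could leave core cells dim, although 24 hours is generous for a small peptide crossing 300 µm, even with some slowing from membrane binding.

What happens at the rim worries me more. At neutral pH, pHLIP still adsorbs to membranes without inserting, and a day at 2 µM gives cells plenty of time to endocytose both bound and dissolved peptide. Once inside acidic endosomes it can insert, and the dye stays with the cell regardless of extracellular pH. Washing will not remove that pool. Outer cells get the longest exposure to the full concentration, so they could be distinctly fluorescent without ever having been in acid.

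During washing and dissociation, some inserted peptide may exit at neutral pH, and any protease could clip exposed label. Working quickly limits these losses, but they would tend to favour the internalised signal. Dead cells can take up dye too, though minimal necrosis and the live gate cover that. Cold sorting into lysis buffer limits transcriptional drift, and four pooled batches are reasonable replication.

That leaves the threshold. Unlabelled spheroids tell me only where autofluorescence ends, so any cell that has taken up peptide could pass as acid-exposed. Most cells might be positive, with the negatives simply being the least accessible or least endocytic. RNA-seq could then give a very reproducible difference that has little to do with acidity.

I see a substantial risk of misassigning the fractions, so the one thing I would change is the gating control. I would set the threshold with matched spheroids given a non-inserting, pH-insensitive pHLIP analogue carrying the same dye, at the same dose and with identical processing, and sequence only if variant 3 yields a population clearly above that background.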